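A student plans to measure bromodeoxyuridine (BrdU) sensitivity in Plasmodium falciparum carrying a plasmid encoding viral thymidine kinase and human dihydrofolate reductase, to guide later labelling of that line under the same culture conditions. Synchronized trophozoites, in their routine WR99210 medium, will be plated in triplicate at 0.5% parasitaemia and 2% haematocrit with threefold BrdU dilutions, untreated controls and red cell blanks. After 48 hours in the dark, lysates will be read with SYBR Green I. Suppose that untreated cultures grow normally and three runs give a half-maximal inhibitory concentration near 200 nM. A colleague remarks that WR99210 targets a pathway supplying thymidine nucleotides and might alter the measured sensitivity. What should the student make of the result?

If this number later proved misleading despite healthy controls, where would I look? I would start with WR99210, because untreated wells cannot reveal an interaction with BrdU. Inhibiting parasite dihydrofolate reductase could shrink the thymidine triphosphate pool and favour BrdU incorporation. But the human enzyme is resistant and supplies that pathway, and normal growth argues against serious starvation. A subtler shift is possible, yet it would matter only if labelling used different medium. Here the same drug will be present, so any effect belongs in the measurement.

I would next ask whether SYBR Green could miss damage. Forty-eight hours from trophozoites covers replication, reinvasion and development into the next generation, so it should capture substantial toxicity. It could miss later defects, which matters mainly if labelled parasites must be followed for further cycles.

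I would therefore accept about 200 nM as this line's 48-hour half-maximal inhibitory concentration in its routine medium, and keep WR99210 in. Such sensitivity is plausible because thymidine kinase lets the parasite incorporate BrdU. For prolonged labelling, the student should choose a concentration on the uninhibited part of the curve and confirm detectable signal. Short pulses followed by immediate fixation may tolerate considerably more.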